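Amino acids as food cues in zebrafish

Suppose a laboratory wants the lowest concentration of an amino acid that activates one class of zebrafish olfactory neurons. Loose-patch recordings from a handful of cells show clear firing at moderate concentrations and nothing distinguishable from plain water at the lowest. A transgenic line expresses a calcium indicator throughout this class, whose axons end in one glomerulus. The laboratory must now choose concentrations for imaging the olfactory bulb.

A response shared by N converging axons sums in proportion to N, while their independent noise grows only as √N. A glomerulus can therefore reveal an extra spike per cell that electrodes miss. Averaging the recordings rarely catches up, because one imaged fish contributes more neurons than all of them together.

Keep the lowest concentration, and estimate its prospects. Choose a rate increase Δr consistent with the recordings' confidence interval and dose-response curve. Then calculate detectability as d′ = Δr√N/σ, where σ is the standard deviation of firing rate across trials. If Δr were 1 Hz and σ were 2 Hz, one cell would give 0.5, but 36 axons would give 3.

This is a ceiling, lowered by correlated firing and optical noise. Direct support is narrow and comes from flies, so bracket the threshold yourself. Measure ΔF/F over the whole glomerulus, average repeats within each fish, and require a signal that exceeds water and rises with concentration.

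When comparing treatments, retain spike dose-response curves, since terminal calcium can change independently of firing.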